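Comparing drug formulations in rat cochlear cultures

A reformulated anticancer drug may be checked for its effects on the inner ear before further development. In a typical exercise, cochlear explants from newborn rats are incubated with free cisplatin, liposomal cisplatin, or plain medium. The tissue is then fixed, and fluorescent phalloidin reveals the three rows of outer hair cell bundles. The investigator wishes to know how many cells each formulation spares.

A bundle should be scored only when it has a cell body. Cisplatin can decapitate hair cells, and the tops left behind make a formulation look safer than it is. Counterstain for myosin VIIa, then follow each bundle downward through individual optical sections to its own labeled body. Divide the mean number of these complete cells per fixed length by the corresponding control mean, and multiply by 100. In neonatal mouse cultures, expect several percent of cells to be decapitated. The rate may differ in rats, so record bodiless bundles for each formulation.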